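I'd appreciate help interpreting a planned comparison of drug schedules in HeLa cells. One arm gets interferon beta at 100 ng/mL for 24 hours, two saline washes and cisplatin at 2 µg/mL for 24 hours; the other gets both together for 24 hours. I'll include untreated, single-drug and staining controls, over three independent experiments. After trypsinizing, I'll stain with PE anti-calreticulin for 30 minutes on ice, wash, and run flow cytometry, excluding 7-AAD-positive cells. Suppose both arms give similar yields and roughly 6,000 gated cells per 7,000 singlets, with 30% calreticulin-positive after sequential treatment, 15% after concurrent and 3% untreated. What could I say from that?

Dying cells can expose calreticulin, and leaky cells admit antibody to the large intracellular pool, so a more toxic schedule could score higher for that reason alone. Here, however, about 86% of singlets pass the gate in both arms, and 7-AAD-positive cells are excluded. Similar yields also argue against one arm having lost many more cells through detachment or washing. The difference is about 1,800 versus 900 positive cells per 6,000. Explaining it by selective loss would require roughly half the positive cells to vanish from the concurrent arm, around 15% of its population, with no clear change in yield or viability. Unequal killing is therefore an unlikely explanation. Some positive cells may be in early apoptosis with intact membranes, but their surface calreticulin is still real.

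Timing also deserves thought. Both arms receive 24 hours of each drug and are measured 24 hours after cisplatin begins, but the sequential arm has had 48 hours to respond to interferon. That is part of the schedule being tested, so it limits the mechanistic claim without undermining the comparison. Interferon alone, followed by washing and 24 hours in medium, is the single-drug control that would show whether a delayed interferon response supplies the extra signal.

Provided the pattern holds across the three experiments, the supported conclusion is that interferon beta followed by cisplatin gives about twice the proportion of surface-calreticulin-positive, membrane-intact HeLa cells as concurrent treatment, 30% versus 15%, at comparable recovery and viability. Both are well above the untreated 3%. This is a schedule-dependent increase in one marker associated with immunogenic cell death. Claims of priming or synergy would depend on the single-drug results, and a claim of greater immunogenicity would need functional evidence, such as uptake by dendritic cells.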